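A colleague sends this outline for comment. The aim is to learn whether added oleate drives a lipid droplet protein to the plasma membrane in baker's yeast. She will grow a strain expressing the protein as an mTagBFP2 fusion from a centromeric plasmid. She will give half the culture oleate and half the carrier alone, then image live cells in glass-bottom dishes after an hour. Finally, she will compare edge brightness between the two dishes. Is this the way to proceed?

The carrier control is sensible, but two dishes of this strain cannot settle the question. Live budding yeast carrying mTagBFP2 organelle fusions can display a plasma membrane ring that varies from one experiment to another, and it could pass for an oleate response. It is known in mid-log cells in synthetic glucose at 30 °C, so its behavior with oleate needs checking. The likely source is the tag, with blue background still a possibility.

I request three changes. First, whenever a session produces rings, she should image the untagged parent in that session, matching treatment, medium, dish and settings. Second, she should place a GFP version in the same plasmid backbone, with the same promoter, linker and tagged end. Third, she should run both versions together, with and without oleate, on several days and tabulate the fraction of ringed cells by day.

Rings in the parent should be treated as background. Rings seen only with mTagBFP2 should be reported as a probable tag artifact. I would approve a relocalization claim once oleate reproducibly increases surface signal from the GFP version too.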